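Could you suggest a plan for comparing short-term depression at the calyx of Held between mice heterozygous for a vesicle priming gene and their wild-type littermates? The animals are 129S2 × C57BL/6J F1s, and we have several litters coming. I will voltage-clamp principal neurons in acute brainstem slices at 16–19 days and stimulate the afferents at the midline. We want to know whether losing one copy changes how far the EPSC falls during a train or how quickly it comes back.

Give the synapse about 30 s of rest before each train, and normalize to that train's first EPSC. This standard design will work with the mice you have.

Their background would be a concern if you were playing sounds to anesthetized animals. There, principal neurons in this cross fire spontaneously about twice as fast as in C57BL/6J, which probably depresses the synapse beforehand and leaves sound little to add. Your slices are cut off from the cochlea that drives that firing. The first EPSC therefore comes from a rested terminal, and you have no reason to change strain or sort cells by spontaneous rate.

1. Keep temperature, external calcium and age matched between genotypes, and record blind.
2. Find a fiber that gives an all-or-none EPSC, and stimulate comfortably above its threshold. Compensate series resistance and reject cells in which it drifts.
3. If you want to isolate presynaptic changes, include 1 mM kynurenic acid to reduce receptor saturation and desensitization.
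4. Deliver 40 pulses at 100 Hz, repeating the train five times. Divide the mean of the last five EPSCs by the first EPSC.
5. Follow further trains with one test pulse each, at delays from 20 ms to about 15 s. Calculate fractional recovery as (test − steady state) / (first − steady state). Fit an exponential, adding a second component if the residuals require it.
6. Compare the depression ratio, recovery time constants and initial amplitude between genotypes, treating cells as nested within mice.

In your first recordings, check that the opening EPSC stays stable from train to train. If it shrinks, lengthen the rest and look for rundown. Once it is stable, you can read a genotype difference in the usual way, as a change in how the synapse depresses or recovers.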